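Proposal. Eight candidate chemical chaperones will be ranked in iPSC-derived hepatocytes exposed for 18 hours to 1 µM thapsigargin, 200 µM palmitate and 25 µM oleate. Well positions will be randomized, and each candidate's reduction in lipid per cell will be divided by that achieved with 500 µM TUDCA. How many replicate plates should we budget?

Review. Every score depends on a reference treatment working against an intense, compound challenge. Where much of a signal arises without the targeted stress, the reference effect can dwindle, and repetition cannot restore it.

Here fat alone produces much of the staining, and, probably partly for that reason, your denominator will be near zero. The scores would be unstable, and useful chaperones might be missed too.

TUDCA's rescue is masked at 200 µM palmitate, though detectable at 0–50 µM. Budget first for a pilot at 0, 50, 100 and 200 µM, with oleate unchanged. At each, measure fatty acids alone (F), with thapsigargin (S), and with thapsigargin plus TUDCA (R). Take the lowest load where S clearly exceeds F, confirm rescue, and calculate plate numbers from the variation in (S − R)/(S − F) between independent runs.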